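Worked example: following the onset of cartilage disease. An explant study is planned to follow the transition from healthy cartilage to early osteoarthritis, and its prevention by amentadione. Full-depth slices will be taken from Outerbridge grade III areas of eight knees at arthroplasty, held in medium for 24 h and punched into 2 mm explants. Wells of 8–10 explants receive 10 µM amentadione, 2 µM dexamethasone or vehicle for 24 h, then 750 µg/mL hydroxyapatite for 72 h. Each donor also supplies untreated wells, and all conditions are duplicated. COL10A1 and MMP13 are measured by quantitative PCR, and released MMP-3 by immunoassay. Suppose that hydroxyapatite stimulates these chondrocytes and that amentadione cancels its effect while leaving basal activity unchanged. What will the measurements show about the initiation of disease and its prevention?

The starting tissue determines which transition you can observe. Outerbridge grade III cartilage is already deeply fissured and fibrillated, and here it comes from joints diseased enough to need replacement. Hidden microscopic damage would be a concern in normal-looking areas, but these areas have been selected for visible, advanced damage. Much of the superficial zone is likely to be lost, and the remaining chondrocytes may already express hypertrophic and catabolic genes. A day in medium will not reverse that, so the untreated wells represent established osteoarthritis.

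A high baseline could also leave little room for stimulation. Since you stipulate that hydroxyapatite does stimulate these cells, that may limit the fold change but will not remove the response.

You should see COL10A1, MMP13 and released MMP-3 rise with hydroxyapatite, to the extent that each responds, and remain near the donor's untreated level with amentadione. That level is a diseased baseline, which amentadione leaves unchanged. The pattern could easily be mistaken for health, onset and prevention, especially once untreated values are normalised to one, but it will show neither initiation nor its prevention. It supports the narrower conclusion that amentadione pretreatment blocks an additional crystal-induced response in osteoarthritic cartilage.

To approach onset, use histologically normal cartilage from donors without joint disease, or from healthy animals, and follow matrix loss as well as these markers. Grade 0–I areas from the same knees would be a useful comparison, although they still come from diseased joints.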